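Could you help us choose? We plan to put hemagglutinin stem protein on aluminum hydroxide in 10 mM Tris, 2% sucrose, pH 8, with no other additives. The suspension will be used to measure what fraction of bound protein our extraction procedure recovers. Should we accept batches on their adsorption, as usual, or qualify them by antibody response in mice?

Phosphate competing for the surface is the familiar concern, but your mixture contains none. More interesting is that you would be approving material on an early property, which misleads when success depends on further steps. Cytomegalovirus, for example, can bind cells normally on ice despite an inhibitor that reduces its retention in the warm. With your antigen, low-salt alum adsorbs well yet immunizes mice worse than alum with 140 mM NaCl, so binding overstates its worth as a vaccine.

Your suspension may well be a weak immunogen too. But recovery is protein extracted divided by protein bound, and no immune response enters that calculation.

Go by adsorption and keep your buffer. Pellet the alum, subtract the supernatant protein from the input, extract the pellet, and report the recovery for that formulation.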